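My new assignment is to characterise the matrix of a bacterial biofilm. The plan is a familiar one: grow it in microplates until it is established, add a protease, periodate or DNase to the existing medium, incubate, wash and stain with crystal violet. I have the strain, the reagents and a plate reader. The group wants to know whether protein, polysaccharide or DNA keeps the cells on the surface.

I must leave room for the signal to move either way. The colour reflects both how much material survives washing and how readily it stains. Cutting the scaffold releases cells. Cutting other proteins or sugars may just slacken the layer, which could explain why protease and periodate sometimes deepen the colour. Support for that explanation is slight, and many biofilms do disperse, so related species cannot settle my answer.

Nor should I write off DNase. Even lactic acid bacteria grown for two days may depend on extracellular DNA, and the enzyme can lower staining in salty, spent medium.

My plan has four steps.

1. I will run a time course to see whether biomass is still accumulating during treatment.
2. I will match each buffer completely, include cell-free blanks and photograph the stained wells.
3. I will divide blank-corrected treated absorbance by blank-corrected control absorbance.
4. I will read a fall as support for the target's role, verify reagent activity if nothing changes, and compare any rise with confocal biovolume before calling it growth.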